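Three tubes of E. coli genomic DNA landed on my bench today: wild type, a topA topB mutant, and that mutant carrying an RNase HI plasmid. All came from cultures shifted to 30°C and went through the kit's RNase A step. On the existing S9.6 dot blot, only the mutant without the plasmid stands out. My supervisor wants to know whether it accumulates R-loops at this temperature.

The rescue is tempting, but double-stranded RNA could draw this whole picture. It can survive RNase A, binds the antibody, and can be most plentiful in the unrescued mutant.

I need paired 300 ng aliquots from all three tubes. Both get about 2 units of RNase III, and one also gets RNase H, for three hours at 37°C. After cleanup and blotting, I will count only what RNase H takes away within each pair, checking that little remains. Until then, my notebook says "S9.6-reactive material."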